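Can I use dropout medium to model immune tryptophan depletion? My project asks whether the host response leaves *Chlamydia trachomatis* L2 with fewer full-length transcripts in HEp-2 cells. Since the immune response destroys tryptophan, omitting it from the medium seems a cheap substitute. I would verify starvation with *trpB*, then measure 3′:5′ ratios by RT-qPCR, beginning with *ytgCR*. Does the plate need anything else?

Yes, it needs wells with 120 µM indolmycin in the dropout medium. For this readout, omitting tryptophan does not reproduce the immune effect. Interferon-gamma lowers the *ytgCR* 3′:5′ ratio, and so does indolmycin, but dropout medium alone does not, even while it switches on *trpB*. Your starvation check could pass and leave you with the wrong conclusion. Leftover host tryptophan might keep enough tRNA charged to prevent polarity, but that is a guess, and timing or host line could matter instead.

Run complete medium, dropout medium, and dropout medium with the drug side by side in your HEp-2 cells, using the same treatment and collection times. Read *trpB* and the ratio from every sample.

Since your question concerns immunity, confirm independently with interferon-gamma, starting at 0.5 ng/mL. Look for a lower *ytgCR* ratio than in untreated, fully fed cultures, with steady *ctl0174* and *groEL_1* ratios.

If nothing shifts *ytgCR*, check the assay and treatments. Adopt the cheap substitute only if it lowers the ratio by itself in this comparison.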